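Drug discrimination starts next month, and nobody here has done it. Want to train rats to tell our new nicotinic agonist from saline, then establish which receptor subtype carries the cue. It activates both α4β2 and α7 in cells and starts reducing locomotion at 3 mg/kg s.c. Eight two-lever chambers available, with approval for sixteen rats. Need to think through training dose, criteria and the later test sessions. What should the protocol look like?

I'd train all sixteen rats, in two squads, on 1 mg/kg s.c. versus saline, given 15 minutes beforehand unless your kinetics suggest otherwise. First confirm that this dose spares lever pressing.

Maintain rats at 85–90% of free-feeding weight and shape to FR10 for food pellets. Run 15-minute sessions five days weekly, with no more than two consecutive drug or saline days. Counterbalance the drug lever and wipe levers between rats, which can follow their predecessor's scent.

Require at least 80% correct responses before the first pellet and overall, in eight of ten consecutive sessions. Allow roughly 30–60 sessions, and try 1.7 mg/kg if learning stalls around session 40.

Test twice weekly, rewarding either lever, with successful drug and saline sessions in between. Start with 0.1–3 mg/kg, recording lever choice and response rate. Count 80% drug-lever responding as full substitution, scoring choice only when rats complete a ratio.

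Next, challenge the training dose with mecamylamine (1 mg/kg) for nicotinic involvement, DHβE (1–5 mg/kg) for α4β2 and NS-6740 for α7, given about 15 minutes earlier and also tested alone. NS-6740 enters the brain well and desensitizes α7, but confirm in cells that it spares α4β2. The usual blocker, MLA, enters poorly and works in some settings but not others, so its failure cannot exclude α7. With either, check for nearly full brain occupancy by ex vivo radioligand binding at study end before trusting a negative.

Finish with substitution by nicotine (0.05–0.4 mg/kg, as base), 5-iodo-A-85380 and PNU-282987.

My bet is α4β2, which carries most of nicotine's cue. DHβE blockade plus 5-iodo-A-85380 substitution would support that, though neither excludes other β2 receptors.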